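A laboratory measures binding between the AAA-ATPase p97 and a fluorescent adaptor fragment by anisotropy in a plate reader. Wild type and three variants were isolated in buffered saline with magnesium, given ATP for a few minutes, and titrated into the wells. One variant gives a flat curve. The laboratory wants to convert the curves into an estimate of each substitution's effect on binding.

Each well contains a protein with both a sequence and a history. At a fixed protein concentration, write its signal as Y(v,c) = W(c) + M(v) + H(v,c). Here W is the wild-type signal after purification condition c, M is variant v's condition-independent effect, and H is its particular response to that condition.

Subtracting wild type gives D(v,c) = M(v) + H(v,c). Parallel handling therefore removes W but leaves H, which can mimic a defect or cancel one. Replication preserves H, and brief ATP exposure need not remove it.

To expose H, vary c. Split every cell pellet, wild type included, and purify with either no added nucleotide or 1 mM ADP from lisis to final storage. Then:

D(v,ADP) − D(v,none) = H(v,ADP) − H(v,none).

This isolates history only if the wells otherwise match, so quantify protein by Bradford and equalise ADP carryover, calculated as buffer concentration divided by dilution factor.

A difference that recurs across independent preparations reveals dependence on purification. A shared defect supports a mutational effect. The algebra cannot identify which condition resembles the cell, and experimental support is narrow, so pilot both with p97.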